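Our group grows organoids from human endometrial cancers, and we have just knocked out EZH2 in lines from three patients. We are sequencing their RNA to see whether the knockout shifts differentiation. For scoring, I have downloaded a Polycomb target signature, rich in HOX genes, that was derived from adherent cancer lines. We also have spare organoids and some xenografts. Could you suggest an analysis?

Scoring a stock Polycomb signature is standard, but it assumes that the same genes respond in every culture format. In mouse lung adenocarcinoma, Ezh2 loss releases Hox genes in monolayers, whereas tumoroids keep those promoters methylated and raise lineage genes such as Foxp2. Your score could thus be flat, or even reversed, despite a real response. Whether human endometrium behaves this way needs testing.

1. Establish the knockout with EZH2 and total H3K27me3 blots.
2. Examine unfiltered HOX counts individually. Endometrium normally expresses some, including HOXA10. Call those silent in both genotypes unexpressed.
3. Compare genotypes separately in organoids, sorted xenograft cells and, if feasible, monolayers, recording medium and cell cycle state.
4. Map organoid H3K27me3 to see whether silent HOX promoters keep it.
5. Shortlist genes that rise in organoids and xenografts (log fold change above 0.5, FDR below 0.05) and lose at least half their peak signal. Look for endometrial lineage regulators, without assuming FOXP2 carries over.
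6. Confirm that wild-type EZH2 represses them and a catalytic mutant does not.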